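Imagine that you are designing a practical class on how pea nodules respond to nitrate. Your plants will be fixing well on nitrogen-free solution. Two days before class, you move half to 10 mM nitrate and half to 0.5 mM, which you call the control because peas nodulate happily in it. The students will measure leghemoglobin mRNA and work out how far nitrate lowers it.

Now, which of those plants shows you expression without nitrate? None does. A dose can allow nodules to form and still turn their genes down. We know that in Lotus japonicus raised nitrate-free, two days at half a millimolar can repress leghemoglobin transcripts. Peas may differ, but if they do likewise, your students will underestimate the response and never know it.

So leave a third set on nitrogen-free solution, and harvest everything together. Have the class divide each gene's normalized expression by its value in that set, counting 0.5 mM as a treatment.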